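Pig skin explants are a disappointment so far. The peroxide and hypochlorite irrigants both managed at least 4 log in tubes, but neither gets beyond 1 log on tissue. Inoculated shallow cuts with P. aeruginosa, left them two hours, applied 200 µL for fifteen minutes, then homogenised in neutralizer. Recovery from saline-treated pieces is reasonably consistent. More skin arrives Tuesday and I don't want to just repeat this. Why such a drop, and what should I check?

Most likely the tissue is using up your irrigants, and 1 log is a believable result. Tissue catalase destroys peroxide, proteins consume hypochlorite, and 200 µL holds little reserve. Next most likely is that bacteria have attached in crevices where little active agent reaches them, followed by liquid simply running off the cuts. Your consistent saline recovery suggests the model itself is working.

On Tuesday, check depletion first. Put 200 µL on uninoculated cuts, recover it from separate pieces at one, five and fifteen minutes, and test with peroxide or free chlorine strips, diluting into range. Compare it with irrigant held in an empty well. You can do this beforehand if you have frozen offcuts.

Then compare four treatments per irrigant, with three pieces each and matching saline controls. Use your current method, 2 mL for fifteen minutes, 200 µL replaced every five minutes, and your current dose applied ten minutes after inoculation. If more volume or replenishment helps, depletion is the limit, and you should adopt whichever better resembles clinical use. If only early treatment helps, attachment or sheltering is the main obstacle, so try wiping or syringe irrigation before the soak. A cloning ring sealed with silicone grease will keep the small doses over the cut, while the 2 mL pieces can be immersed.

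Take a fixed-size punch from within the treated area, and keep the inoculum well inside it too. If just 10% of the bacteria escape contact, you can never measure more than 1 log. Neutralise and count the spent liquid as well, to distinguish removal from killing.

Include 10% povidone-iodine as a comparator, since it generally tolerates organic load better. If nothing improves despite good coverage and active agent remaining, report the modest kill as your finding. Antiseptics often do this poorly on tissue, and showing that is the value of an explant model.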